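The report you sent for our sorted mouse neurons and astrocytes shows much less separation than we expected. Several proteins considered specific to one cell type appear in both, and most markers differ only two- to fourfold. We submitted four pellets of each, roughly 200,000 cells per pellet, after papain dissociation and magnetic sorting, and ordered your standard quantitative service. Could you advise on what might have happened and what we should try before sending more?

The likeliest explanation is that each sorted fraction contains material from the other cell type, although ratio compression in our measurement could produce the same pattern. Please hold further samples until these are distinguished.

1. Mixed material in the pellets. Dissociation tears off astrocyte processes and synaptic terminals, which travel with other cells as attached fragments or debris. Magnetic neuron isolation also usually relies on depletion, so unlabelled glia pass through. Check a fresh sort by flow cytometry with ACSA-2, a viability dye and a nuclear stain, and inspect it by microscopy. Gentler trituration, debris removal and a second column should help.

2. Compression during measurement. If your report lists TMT, co-isolated peptides add signal to every channel and can shrink large differences to a few fold. Nearly all of a marker's peptides can then appear in samples that lack it, so detection in both cell types does not by itself show an impure sort. We can refilter for high precursor purity, and markers separating further would support this cause. SPS-MS3 on the remaining labelled mix would reduce it.

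3. Values added during analysis. If the report lists label-free quantification, matching between runs or imputation may have supplied values for absent proteins. We can reanalyse without either, using unique peptides only, and check the run order for carryover.

Reanalysis comes first because it needs no new cells. Please send us your marker list and any purity data. ALDH1L1, GLAST and AQP4 against SNAP25, synapsin 1 and NeuN make a useful panel. Synaptic proteins in astrocytes with little NeuN would suggest attached fragments. Markers chosen from RNA data often differ less as proteins, but these should separate well beyond fourfold in clean populations.

If doubt remains, we suggest running one sample of each type label-free with blanks between them, using leftover unlabelled material if available. Strong separation would implicate the original measurement, while continued overlap would implicate the sort. In that case, pilot the improved preparation, or FACS for live, nucleated single cells. Around 200,000 cells is sufficient, washed in protein-free PBS to remove BSA and snap frozen in low-binding tubes.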